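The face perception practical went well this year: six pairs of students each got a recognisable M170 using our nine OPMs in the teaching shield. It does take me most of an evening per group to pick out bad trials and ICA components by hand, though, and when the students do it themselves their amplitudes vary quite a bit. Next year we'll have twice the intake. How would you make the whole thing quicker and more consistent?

I'd give everyone one fixed MNE-Python script and drop ICA, since nine channels separate artefacts poorly and students can easily remove some M170 too.

Filter at 1 to 40 Hz, regress out references if you have them, epoch from −200 to 500 ms and subtract the baseline. Flag flat or noisy channels automatically, then reject trials above a fixed peak-to-peak threshold. Start around 5 pT and tune it on this year's six datasets to lose roughly 10% of trials, checking against your hand-cleaned averages. If no single threshold suits them all, use the autoreject package.

Measure mean amplitude from 150 to 200 ms, which is steadier than a picked peak. Have the script produce a one-page report with trial counts and waveforms, so checking each group takes minutes.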